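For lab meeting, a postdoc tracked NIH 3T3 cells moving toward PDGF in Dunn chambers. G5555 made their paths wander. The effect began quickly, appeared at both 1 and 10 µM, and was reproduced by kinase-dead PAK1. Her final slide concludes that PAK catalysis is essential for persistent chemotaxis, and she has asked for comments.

These controls cannot separate missing catalysis from something that inactive PAK actively does. The working model in fibroblasts is that it lingers on Rac as a scaffold, boosting PI3K until internal actin waves mask the gradient. That remodelling starts fast, occurs at either dose and also follows kinase-dead expression.

Not every lab sees this, and phospho-AKT moves downward in some cancer lines. Find out what your 3T3 stock does by measuring the phospho-AKT/total AKT ratio, spreading and cortactin ring frequency after G5555 or vehicle.

The most valuable addition is a rescue experiment. Pretreat for an hour with vehicle, G5555, the PI3K inhibitor LY294002 at 10 µM, or both. Film each in chambers with and without a gradient. Divide net displacement by distance travelled over matched durations, and calculate how much the gradient adds.

Cells given only LY294002 must still respond. If doubly treated cells respond equally well, with PAK still inhibited, change the slide, because persistence can then rise without its catalysis. If they remain impaired although the excess signalling is gone, your interpretation gains support.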